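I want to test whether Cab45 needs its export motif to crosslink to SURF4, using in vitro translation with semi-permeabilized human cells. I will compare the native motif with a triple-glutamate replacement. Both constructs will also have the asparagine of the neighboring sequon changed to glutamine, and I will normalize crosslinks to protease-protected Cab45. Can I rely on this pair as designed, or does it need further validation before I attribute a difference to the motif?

Yes, you can rely on it. Neither protein can receive that glycan, so glycan loss cannot explain a difference between them. Mutating the Cab45 motif still disrupts SURF4 binding in this background, and the comparison needs no extra glycosylation test.

The simpler pair, with both sequons intact, would have been confounded. In your system, three glutamates between the cleavage site and the sequon prevent Cab45 glycosylation, although the signal peptide is still removed.

Translate your two constructs side by side, split each reaction between crosslinking and proteinase K protection, and keep an untreated portion. Divide each SURF4 adduct signal by the corresponding protected Cab45 signal, which represents membrane-enclosed protein.

A check becomes necessary if you later use constructs with working sequons, since some acidic mutants are glycosylated and experience differs from lab to lab. You would then run both with and without PNGase F, and compare them directly only if wild type drops and the mutant drops equally.

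For this experiment, go ahead with the pair you have designed.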